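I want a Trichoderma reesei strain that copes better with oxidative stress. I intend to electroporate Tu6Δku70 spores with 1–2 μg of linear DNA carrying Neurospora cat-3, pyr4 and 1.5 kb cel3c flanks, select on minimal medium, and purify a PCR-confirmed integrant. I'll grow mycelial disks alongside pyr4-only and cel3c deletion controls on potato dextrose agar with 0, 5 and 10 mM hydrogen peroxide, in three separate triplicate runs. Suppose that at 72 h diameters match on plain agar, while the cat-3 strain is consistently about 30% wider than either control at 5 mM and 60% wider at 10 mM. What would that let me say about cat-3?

Let's ride along with a hypha on the disk. It has been cut from a comfortable colony and set down on peroxide, which diffuses into it within minutes. It pauses, repairs damage, induces its own defences and resumes growth once it can keep its internal peroxide low enough. Extra catalase should shorten that pause and help the advancing tips.

Is it still under stress at 72 hours? Perhaps much less so, because peroxide decays in potato dextrose agar and the fungus consumes it. Some of our advantage may therefore be an earlier start or faster clearing of the surrounding agar. Both are ways that catalase protects a fungus, so neither undoes the result. Decay would mislead us only if the strains met different starting doses, which is unlikely with matched plates used together. If the peroxide had vanished before inoculation, we wouldn't see a gap that grows with dose.

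Could the hypha be benefiting from something else we changed? It has regained pyr4 and lost cel3c, but our controls cover those changes, and equal growth on plain agar argues against general vigour. A chance mutation in our one integrant remains possible, but it would have to confer substantial, peroxide-specific protection in a strain never selected on peroxide. That is much less likely than a catalase doing its usual job, though a second integrant would settle it.

So we can reasonably say that introducing cat-3 improves hydrogen peroxide tolerance in this T. reesei background, giving colonies about 30% wider at a starting dose of 5 mM and 60% wider at 10 mM, with no detectable cost to radial growth on plain agar. Increased peroxide breakdown is the likely mechanism, which a catalase activity assay could confirm. Tolerance of other oxidants or of fermenter conditions would need its own test.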